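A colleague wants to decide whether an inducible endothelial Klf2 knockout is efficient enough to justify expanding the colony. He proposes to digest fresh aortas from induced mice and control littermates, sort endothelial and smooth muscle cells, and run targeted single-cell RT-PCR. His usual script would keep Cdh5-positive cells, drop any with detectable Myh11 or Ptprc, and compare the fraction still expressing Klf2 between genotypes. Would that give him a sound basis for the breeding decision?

The script would leave him essentially no control cells to compare against. In this assay, fresh mouse aortic endothelium carries the smooth muscle transcript Myh11 throughout, far below muscle levels. Its origin is unresolved, and a weak signal alone doesn't show that two cells were captured together.

He should still remove Ptprc-positive leukocytes. Then, for each genotype, he should plot Myh11 threshold cycles (Ct) for Cdh5-positive cells beside smooth muscle from the same digest. Higher Ct means less transcript, and cells overlapping muscle count as ambiguous.

Given a clear gap, the first cutoff to try is the average of the two median Cts, provided it lands in that gap. Cells above it or without Myh11 stay. They should express endothelial Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf, two genes he must see in his muscle reference. Otherwise he should set them aside.

He can then estimate Klf2 loss, repeat with the cutoff moved one or two cycles each way, and expand the colony if the loss stays adequate.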